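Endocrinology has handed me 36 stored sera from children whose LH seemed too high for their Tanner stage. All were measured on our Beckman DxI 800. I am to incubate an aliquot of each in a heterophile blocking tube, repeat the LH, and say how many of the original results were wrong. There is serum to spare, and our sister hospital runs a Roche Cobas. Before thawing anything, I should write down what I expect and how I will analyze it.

My instinct is to predict falls, but on this assay the tubes themselves can raise LH. I should expect most sera to barely move and perhaps a quarter to double or more, occasionally reaching 40-fold. Mouse antibodies in the blocker may interact with the goat anti-mouse particles, although that is unproven.

I therefore need untreated and treated aliquots on both analyzers, since Roche should hold steady. I will add several interference-free sera, because a single control could escape so sporadic an effect.

For each serum, I will plot treated/untreated on a log axis, then report the median, range, and fractions doubled and halved. A median or Wilcoxon test alone could hide the jumps. Replicates will give me the coefficient of variation (CV), and I will flag changes beyond 2.8 × CV.

A rise on Beckman alone points to the tube and cannot be issued as corrected LH. A fall into agreement with Roche, allowing for the usual platform bias, supports real interference. Untreated results that disagree need follow-up regardless. The evidence on frequency is thin, so our own fraction may differ.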